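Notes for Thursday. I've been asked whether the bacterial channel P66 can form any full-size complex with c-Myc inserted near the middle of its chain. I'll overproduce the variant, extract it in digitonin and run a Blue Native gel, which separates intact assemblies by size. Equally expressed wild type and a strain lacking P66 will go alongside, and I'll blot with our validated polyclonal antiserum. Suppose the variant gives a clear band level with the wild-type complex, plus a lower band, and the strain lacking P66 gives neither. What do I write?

I need to work out whether my answer would rest on a band that is present or one that is absent. Absence is where these blots mislead. With overproduced, c-Myc-tagged P66, polyclonal antiserum shows only a smaller form of one mutant, even though an anti-tag antibody reveals its full-size complex. If I had only the lower band, I would need both antibodies before saying anything about failed assembly.

In the outcome I'm supposing, though, the antiserum already shows the full-size complex. The wild-type lane fixes its position, and the empty lane from the strain lacking P66 establishes specificity. Whatever makes an antibody overlook a complex, it hasn't stopped this one from being seen. A blank anti-tag blot could not overturn that, so one antibody is enough.

I was asked whether any complex forms, and I'll keep my wording to that, with no claim about assembly efficiency or channel activity. I'll run the single blot as planned and, given those bands, write, "This variant forms some full-size complex."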